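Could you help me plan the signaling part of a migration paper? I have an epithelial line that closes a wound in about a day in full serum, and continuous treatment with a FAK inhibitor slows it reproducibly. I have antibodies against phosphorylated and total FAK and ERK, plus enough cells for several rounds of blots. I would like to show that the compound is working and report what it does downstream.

The customary plan is to take one lysate and treat reduced phospho-ERK as proof of inhibition, but that presumes the direction. Besides falling or being buffered, ERK can overshoot. In Caco-2 cells, PF-573228 can elevate phospho-ERK by the first hour and still at 24 hours, while lowering FAK phosphorylation and slowing migration. Experience differs between labs, and other lines show a drop or no response, so test yours.

Collect treated and vehicle cultures at about one hour and at your endpoint, keeping the drug on continuously as in the wound assay. Use all four antibodies on everything, and let FAK-pY397 answer whether the compound works.

Normalize each phospho signal to its total, then divide by the same ratio in that time's vehicle. Size the experiment from a pilot and keep the statistics two-sided.

If the response reverses, add harvests in between and compare closure over those periods. If ERK rises, titrate the drug and confirm with knockdown or an unrelated inhibitor before proposing feedback, because off-target activity could look the same.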